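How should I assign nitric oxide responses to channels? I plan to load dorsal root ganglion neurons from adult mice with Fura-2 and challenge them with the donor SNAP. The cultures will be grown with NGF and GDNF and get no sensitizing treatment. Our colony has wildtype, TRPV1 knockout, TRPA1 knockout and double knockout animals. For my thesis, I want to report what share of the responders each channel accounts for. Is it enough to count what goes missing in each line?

No, you also need wildtype cells with each channel acutely blocked. SNAP evokes fast responses through TRPV1 and slow ones through TRPA1. Deleting TRPA1 largely spares the fast ones, but deleting TRPV1 nearly abolishes both in cultures like yours, even though blocking TRPV1 leaves most slow responses standing. Your subtraction would credit TRPV1 with TRPA1's signal. Imaging extra knockout cells may only add background, and a 0.5 mM mustard oil control won't warn you, since it still activates many of them. Ongoing TRPV1 activity may keep TRPA1 working, though that is unproven.

Here is what to do.

1. Give 3 mM SNAP for five minutes, dividing fast from slow onsets at about one minute.

2. Alongside the knockouts, treat wildtype coverslips with 1 µM BCTC to block TRPV1 or 100 µM AP-18 to block TRPA1, beginning three minutes before SNAP. Expect about a quarter of untreated neurons to respond slowly. BCTC should keep about two thirds of those, and AP-18 almost none.

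3. Start with a pilot, because results differ between labs using different agonists. Compare amplitudes and responder counts in wildtype, BCTC-treated wildtype and TRPV1 knockout cultures. Make sure that BCTC eliminates capsaicin responses, and that adding AP-18 brings the remaining SNAP response down to the double knockout level.

4. If you need slow responses in cells lacking TRPV1, pretreat for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS. Roughly a tenth of neurons will respond. Include vehicle-treated cells of that genotype and pretreated double knockouts. This recovery shows that TRPA1 can respond without TRPV1, although it doesn't explain the original loss.

5. Where deletion and blockade match in both amplitude and counts, read the knockout normally. Where a response is missing from the TRPV1 knockout but survives BCTC and disappears with AP-18, report it as TRPA1-mediated.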